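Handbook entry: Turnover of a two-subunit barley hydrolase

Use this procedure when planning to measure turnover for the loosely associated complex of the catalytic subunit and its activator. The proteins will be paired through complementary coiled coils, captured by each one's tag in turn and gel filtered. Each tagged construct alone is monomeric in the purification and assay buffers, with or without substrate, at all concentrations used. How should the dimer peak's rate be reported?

1. Look at how each subunit behaves alone. A partner that pairs with itself, as EGF-bound EGFR does, can leave homodimers in a tethered, doubly purified sample. Both constructs here stay monomeric, so the dimer peak is heterodimer.
2. Pool that peak and measure its concentration, since turnover is expressed per dimer.
3. Record initial rates at saturating substrate, subtracting an enzyme-free blank to remove spontaneous hydrolysis.
4. Divide by the dimer concentration. With no homodimer contribution to subtract, report the result as the heterodimer's turnover.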